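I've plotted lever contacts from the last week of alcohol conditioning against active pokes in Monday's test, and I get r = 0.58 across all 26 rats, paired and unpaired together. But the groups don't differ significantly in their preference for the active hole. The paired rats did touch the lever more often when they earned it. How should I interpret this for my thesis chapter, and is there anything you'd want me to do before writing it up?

I'd conclude that the lever still attracted the paired rats, but that this test didn't establish conditioned reinforcement. That requires a stronger active hole preference in paired than unpaired rats. Your pooled correlation could reflect group differences or general activity.

If the rats are still available, run three more identical daily tests and report them all. With alcohol cues, a preference may appear only in some later sessions, and only in sign-trackers. Timing varies between labs, so check yours by analyzing group, hole and session together. Plan comparisons beforehand, including sign-trackers against other paired rats, and correct for multiple tests.

Before writing, I'd also do the following:

- Plot each group separately, then regress active pokes on lever contacts, group and inactive pokes. A slope that survives is more convincing, although 26 rats give little power to compare slopes between groups.
- Report the group by hole interaction with its confidence interval, ideally from a negative binomial mixed model, since nonsignificance doesn't establish equivalence.
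- Express test contacts per earned presentation, because rats earning more levers had more chances to touch them.
- Examine 10-minute bins, labeled as exploratory, because early exploration or late extinction might hide a preference.

If the picture holds, you could write: "Paired rats contacted the earned lever more often, consistent with persistent sign-tracking, but active hole preference did not differ significantly between groups. Training contacts correlated with active pokes across all rats (r = 0.58, n = 26), although this association alone does not demonstrate an effect of pairing."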